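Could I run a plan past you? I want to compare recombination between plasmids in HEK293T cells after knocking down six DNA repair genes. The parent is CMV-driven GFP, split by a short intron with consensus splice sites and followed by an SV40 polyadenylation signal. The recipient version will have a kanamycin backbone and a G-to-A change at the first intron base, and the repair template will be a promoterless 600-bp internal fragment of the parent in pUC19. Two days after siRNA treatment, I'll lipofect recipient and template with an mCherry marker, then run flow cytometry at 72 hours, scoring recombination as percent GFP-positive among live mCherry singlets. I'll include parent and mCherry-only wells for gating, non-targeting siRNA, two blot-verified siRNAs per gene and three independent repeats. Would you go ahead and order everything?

What I need to know is whether a cell can turn green without recombining anything. The template seems an unlikely source, because an internal fragment lacking a promoter and the ends of GFP should not produce fluorescent protein. Recombination during bacterial growth is also unlikely, since the plasmids are prepared separately. Knockdown could fade by the final day, but much of the recombination should occur earlier, and gating on mCherry reasonably limits differences in delivery.

The recipient worries me more. Its mutation lies in the intron, so every codon needed for GFP remains intact. Changing the first intron base from G to A severely impairs splicing, but need not abolish correct exon joining, particularly when the remaining signals match the consensus. With CMV driving many plasmid copies, even a trace of correctly spliced message could lift cells above a gate set on mCherry alone. If the kanamycin backbone carries an SV40 origin, as many do, large T antigen in these cells would amplify it further. True recombinants may be only a small percentage, so this background could rival the signal.

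None of the planned controls would show that, because no well contains recipient without template. The parent would be bright, the mCherry wells dark, and the non-targeting wells plausibly positive. A knockdown that changed plasmid copy number, expression or RNA processing could then shift dim cells across the gate, with both siRNAs agreeing. Repaired copies should be brighter individually, but one repaired copy among many leaky ones need not give a separate population.

I would not order this version, since I think leakage is a substantial risk, although I cannot predict its size. I would replace the splice mutation with a small frameshifting deletion that removes the chromophore codons, positioned with template homology on both sides. I would also include recipient plus empty pUC19 under each siRNA. With those two changes, I am fairly confident that green cells would reflect template-dependent repair.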